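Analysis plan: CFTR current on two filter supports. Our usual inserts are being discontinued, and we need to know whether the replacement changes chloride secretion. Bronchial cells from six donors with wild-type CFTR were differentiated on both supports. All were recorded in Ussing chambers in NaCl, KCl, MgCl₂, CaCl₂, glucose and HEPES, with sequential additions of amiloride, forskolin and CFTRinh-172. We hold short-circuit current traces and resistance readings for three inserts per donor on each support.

Bath phosphate affects CFTR recordings unequally: corrector-rescued F508del current drops substantially without it, whereas wild-type current does not detectably change. Measurements of rescue therefore need millimolar phosphate and apical sodium, even when expressed relative to healthy cells. Every culture in this comparison is wild-type, so the saline is suitable and the existing traces will be analyzed in the standard way.

We will define each insert's CFTR current as the forskolin plateau less the plateau after CFTRinh-172. Inserts failing the laboratory's established resistance criterion will be excluded before their support type is revealed. The remaining replicates will be averaged to give one value per donor and support.

For each donor we will compute d = ln[I(replacement)/I(original)]. We will calculate the mean of d and its 95% confidence interval from the t distribution with five degrees of freedom, then exponentiate both to give a current ratio. Donors are the unit of analysis because inserts from one person are not independent.

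The report will show all six pairs and list the bath recipe. No extra recordings or buffer adjustments are needed.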